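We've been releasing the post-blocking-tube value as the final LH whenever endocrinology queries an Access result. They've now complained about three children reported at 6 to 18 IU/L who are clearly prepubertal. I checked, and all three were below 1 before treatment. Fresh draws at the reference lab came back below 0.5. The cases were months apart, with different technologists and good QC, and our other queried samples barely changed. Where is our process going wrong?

The mistake is releasing the post-blocking value. A blocking tube is a check for interference, and on the Access LH assay it can itself cause falsely high results. Your untreated results agreed with both the clinical picture and the reference lab, so the tube step almost certainly created the elevations.

The effect is erratic: most sera barely change, while a minority rise severalfold or more. The blocker's mouse antibodies may react with the goat anti-mouse antibodies on the assay particles, though that is unproven. Routine QC misses this because it never goes through the tube. A bad tube lot or particles in the treated aliquots are less likely.

To tell these apart, run leftover serum from these children untreated and treated in duplicate, using two tube lots if possible, alongside several other low-LH sera and treated zero calibrator. A reproducible rise in only some sera fits this artifact, a rise across one lot implicates that lot, and one that disappears after spinning suggests particles. If serum is short, prioritize the paired test and send both portions to another platform, such as Roche Cobas. A rise confined to the Access supports the artifact.

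Stop releasing treated values now. Check queried results by running untreated serum on another platform first, since neither a rise nor an unchanged value after blocking excludes interference. Correct the three reports and call endocrinology, since these values could prompt imaging or GnRH agonist treatment. Then review every post-blocking result you've released, log the nonconformance, and notify both manufacturers.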